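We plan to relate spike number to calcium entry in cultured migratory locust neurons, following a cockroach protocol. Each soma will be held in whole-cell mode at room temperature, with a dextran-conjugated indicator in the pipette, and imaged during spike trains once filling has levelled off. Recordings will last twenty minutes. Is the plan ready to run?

A reporter is being moved to a new species, and it can work only in one compartment. If the new cells put it elsewhere, real activity looks feeble. Cultured locust neurons do this to several common dyes loaded as acetoxymethyl (AM) esters, sequestering and expelling them. Bulk loading therefore starts with Cal-520 AM and an ionophore test.

That rapid loss, however, requires a molecule that can cross membranes or be carried across them. This indicator is attached to a large, water-soluble polymer, which neither diffuses into organelles nor fits the transporters that remove small dyes. The pipette also delivers it straight to the cytosol and keeps it supplied. Run the plan as written, comparing each train's fluorescence rise with its own baseline.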